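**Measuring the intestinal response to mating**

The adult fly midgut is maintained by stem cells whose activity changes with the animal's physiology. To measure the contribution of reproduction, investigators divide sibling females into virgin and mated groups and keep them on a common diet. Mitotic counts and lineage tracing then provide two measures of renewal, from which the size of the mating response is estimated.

A common diet does not ensure a common environment. Virgin vials may develop microbial slime on ordinary preserved food, probably because no larvae turn it over. Microbial stress accelerates renewal in these controls, so the apparent mating response can weaken, vanish or change sign. Replication cannot remove this bias.

Food should therefore be piloted with virgins under the planned conditions and inspected daily. Where a glossy film forms, Nipagin is doubled from 1.5 to about 3 g/L for both groups, with solvent matched, and flies are transferred every one or two days. Surfaces are recorded at each transfer, and slimy vials are excluded by a prior rule and reported by group. Because the dose derives from laboratory practice, each facility should confirm clean food and normal survival and fecundity. Frequent transfers alone may better suit microbiota research, although both measures alter the microbiota.

Healthy virgins take roughly four weeks to renew the epithelium, so extensive replacement within one week suggests stress. A null result deserves trust only with a clean, low baseline and a vial-level confidence interval that excludes a meaningful effect.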